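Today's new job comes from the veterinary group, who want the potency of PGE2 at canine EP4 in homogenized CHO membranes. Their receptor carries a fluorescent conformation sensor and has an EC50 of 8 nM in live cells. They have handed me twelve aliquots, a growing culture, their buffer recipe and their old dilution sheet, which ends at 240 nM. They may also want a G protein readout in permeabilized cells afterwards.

If I simply reused that sheet, I could mistake an unfinished curve for a small maximum and blame the membranes. Prostanoid receptors often bind ligands more weakly after cell disruption. It is tempting to think that an unamplified sensor in the same buffer must keep its EC50, but that fails if affinity itself changes.

So my planning figure is 10 to 30 times 8 nM, or 80 to 240 nM. Their highest dose might only reach the midpoint. Dog receptor in homogenized CHO membranes is an extrapolation, and not every laboratory finds the same loss, so I have to measure it here.

I will spend the first aliquot on 80 nM PGE2 followed by a saturating dose. Calling the ratio of those responses f, and assuming a Hill slope of one, I get EC50 = 80 nM × (1 − f)/f. Half the full response would mean 80 nM, a quarter would mean 240 nM, and about 0.91 would mean nothing had moved.

Unless that tells me to recentre, I will use 2.4, 8, 24, 80, 240, 800, 2,400 and 8,000 nM, after checking solubility. The top gives 97% even with a 30-fold loss.

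Live cells will run the same day, and both preparations must saturate before I normalize. I also want to see raw baselines and amplitudes. If the membranes barely respond, the sensor might already be active, and higher doses could be pointless.

To attribute any shift to affinity, I will fit exponential washout rates in both preparations, looking for faster washout from membranes. Each reported number will name its preparation.

For the G protein follow-up, I will titrate GTP starting near 1 µM, subtract the response to GTP alone, and verify that apyrase eliminates signalling. Scarce GTP could disguise weaker binding by stabilizing receptor–G protein complexes.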